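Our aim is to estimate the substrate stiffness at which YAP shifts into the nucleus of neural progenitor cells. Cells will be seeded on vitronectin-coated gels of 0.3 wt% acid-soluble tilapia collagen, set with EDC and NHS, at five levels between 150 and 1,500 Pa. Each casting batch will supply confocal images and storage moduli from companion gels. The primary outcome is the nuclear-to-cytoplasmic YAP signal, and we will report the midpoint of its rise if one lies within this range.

Locating a midpoint requires stable, well-separated stiffness levels, so the formulation is specified in advance. All gels will use an NHS:EDC molar ratio of 0.1. At the conventional 0.5, stiffness loses linearity with dose, which could leave gaps where the transition lies.

Provisional final EDC doses are 22, 37, 53, 77 and 100 mM. We exclude 10 mM because it does not gel stably, and doses above 100 mM because the modulus soon flattens. Collagen at pH 3 will be mixed cold at constant NaCl, without neutralizing buffer, as fibrils would alter both clarity and surface structure. Gels will set overnight at 25 °C and receive six 40-minute PBS washes.

Because the doses derive from one laboratory's material, we will first measure 22, 50 and 100 mM gels at 37 °C after 24 hours and revise the series by piecewise interpolation. Acceptable gels must be transparent, with storage modulus above loss modulus throughout a frequency sweep.

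We will then fit a sigmoid to dish-mean YAP signal against measured modulus, allowing for batch, and report its midpoint with a confidence interval.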